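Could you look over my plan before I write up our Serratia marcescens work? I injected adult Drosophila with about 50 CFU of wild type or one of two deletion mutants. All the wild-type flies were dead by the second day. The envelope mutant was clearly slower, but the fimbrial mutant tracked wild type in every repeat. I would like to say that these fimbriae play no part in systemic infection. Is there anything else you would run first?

I would run a lower dose. Fifty cells sounds small, but it kills all your controls, and a slightly impaired strain may kill just as fast at that level. Your envelope mutant proves that you can see a severe defect, and your repeats prove consistency. Neither shows that you could see a mild defect.

Try wild type at about 50, 17 and 6 CFU, and adjust until roughly one fly in ten or twenty lives. Then inject all three strains together at that dose and at triple it, with over 50 flies per group. Plate each suspension, since underdosing the mutant could create a false phenotype. Keep counting for about four days, run a log-rank test against wild type within each dose, and give both death times and final survival. Repeat from fresh cultures.

If the fimbrial mutant separates only at the lower dose, that suggests a modest contribution, which you should try to confirm by complementation. For now, your draft can say, "No difference was detected at 50 CFU."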